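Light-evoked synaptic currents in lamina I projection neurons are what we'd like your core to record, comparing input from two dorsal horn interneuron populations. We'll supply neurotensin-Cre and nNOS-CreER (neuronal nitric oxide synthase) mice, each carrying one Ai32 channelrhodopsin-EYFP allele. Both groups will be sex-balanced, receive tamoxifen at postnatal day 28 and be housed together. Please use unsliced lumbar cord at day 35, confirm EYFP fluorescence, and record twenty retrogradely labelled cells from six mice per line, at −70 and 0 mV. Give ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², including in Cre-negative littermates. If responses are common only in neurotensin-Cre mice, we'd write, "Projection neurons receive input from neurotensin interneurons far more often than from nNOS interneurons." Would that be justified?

I need a missing response in the nNOS line to mean missing input. Recording at −70 and 0 mV covers excitation and inhibition, so inhibitory nNOS cells wouldn't be overlooked. Cre-negative littermates cover light artifacts and leaky expression. Brief, dim pulses ten seconds apart should cause negligible heating or cumulative depression.

Both groups get tamoxifen, so its hormonal effects are matched. But it also starts the clock on channelrhodopsin expression in just one line. The nNOS-CreER cells get at most seven days to recombine, make the protein and deliver it to their membranes. Neurotensin-Cre cells may have been accumulating it for weeks. One Ai32 allele each therefore doesn't ensure equal photocurrent.

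Would that matter with this stimulus? I have only 1.3 mW/mm², around the intensity that half-activates the channel, for 5 ms, and unsliced cord will scatter some of it before it reaches the interneurons. I see little margin. Heavily loaded neurotensin cells could fire while nNOS cells stay below threshold, producing exactly the proposed result with equal connectivity. Visible EYFP shows me that protein is present, but not that light evokes spikes. Twenty cells from six mice would simply repeat the bias.

The drivers also sample their populations differently. Tamoxifen may recombine only a fraction of nNOS cells, while constitutive Cre permanently labels anything that expressed neurotensin earlier, potentially including cells outside the intended population. Both errors could favor the neurotensin line, and confirming fluorescence settles neither.

So I wouldn't accept that sentence from this design alone. Before the projection neuron recordings, I'd make cell-attached recordings from EYFP-positive interneurons in both lines, in the same unsliced preparation, and establish reliable, comparable light-evoked spiking. If the nNOS cells fall short, I'd increase the light or lengthen the interval after tamoxifen in both groups. I'd also check in the fixed cords how completely and selectively EYFP marks each intended population. I'd support the comparison of inputs only once both checks hold.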